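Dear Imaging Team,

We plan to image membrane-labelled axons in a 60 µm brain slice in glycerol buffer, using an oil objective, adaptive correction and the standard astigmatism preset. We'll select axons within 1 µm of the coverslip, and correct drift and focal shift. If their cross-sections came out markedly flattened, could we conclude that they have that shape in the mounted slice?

Dear colleague,

A flattened reconstruction from a thick specimen recalls a problem with reading height from spot shape. Light crossing tens of micrometres of mismatched material collects higher-order spherical aberration that correction leaves behind. Spots become rounder and z shrinks, so deep work needs progressively stronger astigmatism, chosen by simulation to preserve the calibration curve.

The relevant distance, though, is from the coverslip to the molecule. Yours is at most 1 µm, where the preset works, and the tissue beyond adds nothing to that path. Use your usual setting and calibration, and report marked flattening as the shape of those mounted axons.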